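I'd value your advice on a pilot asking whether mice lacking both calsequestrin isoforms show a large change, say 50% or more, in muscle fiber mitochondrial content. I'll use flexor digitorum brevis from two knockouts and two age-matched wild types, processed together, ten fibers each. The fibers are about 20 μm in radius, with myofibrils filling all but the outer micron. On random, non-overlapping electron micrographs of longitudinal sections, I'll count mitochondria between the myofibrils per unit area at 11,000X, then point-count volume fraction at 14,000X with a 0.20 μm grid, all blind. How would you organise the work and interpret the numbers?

Point counting measures the fraction of sampled fiber volume occupied by mitochondria, regardless of section orientation. Profile counts also respond to size, shape and branching, so fragmentation could raise them without adding any mitochondrial volume. Volume fraction should therefore be the primary result, with counts helping to explain it. Swelling could raise that fraction, but it would show as pale matrix and disrupted cristae, and processing the samples together makes a preparation difference unlikely.

Sampling between myofibrils omits the mitochondria beneath the membrane. The outer micron holds 1 − (19/20)², or about 10%, of the fiber volume. Taking a rough interior mitochondrial fraction of 5% and a rim twice as rich, the rim would contain about 18% of all mitochondria. A 50% interior increase with an unchanged rim would still be a 41% increase overall, and losing every rim mitochondrion would not cancel it. For the rim alone to produce a 50% overall rise, its content would have to nearly quadruple, which would be conspicuous in the sections. The omission is therefore unlikely to change the conclusion about a large effect.

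Fix all muscles at a similar resting length, code the blocks, and take roughly five to ten random fields per fiber at each magnification. The 0.20 μm grid gives 25 points per μm², so about 200 μm² per fiber yields 5,000 points and roughly 250 mitochondrial hits, which is ample. Divide mitochondrial hits by all points on the fiber interior, including myofibrils, then average by fiber and by mouse.

The pilot is sound as designed. Report the four mouse means as intermyofibrillar mitochondrial volume fraction. Both knockouts lying near 7.5% or above against wild types near 5%, for example, would support a large increase and justify a full study. Higher counts with unchanged volume would suggest smaller or more fragmented mitochondria, while similar values in all four mice would argue against a large change.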